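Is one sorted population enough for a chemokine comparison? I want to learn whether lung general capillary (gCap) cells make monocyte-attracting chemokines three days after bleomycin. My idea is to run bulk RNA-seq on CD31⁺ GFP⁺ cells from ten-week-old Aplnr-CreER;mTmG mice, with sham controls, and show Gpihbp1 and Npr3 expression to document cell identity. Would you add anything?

Yes. Besides gCap cells, Aplnr-CreER labels a small arterial and venous minority, and the labeled venous cells express both your identity markers. A chemokine strongly induced in that minority could pass for a gCap response. The first thing to try is extra gating, with CD157⁻ and Kit-high as candidates. Validate purity and yield, since Kit-high may discard activated gCap cells. Describe your present sort as gCap-enriched Aplnr-lineage endothelium. Then probe your leading chemokines in age-matched sham and day-three reporter sections, and credit gCap cells with those that rise in labeled capillaries.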